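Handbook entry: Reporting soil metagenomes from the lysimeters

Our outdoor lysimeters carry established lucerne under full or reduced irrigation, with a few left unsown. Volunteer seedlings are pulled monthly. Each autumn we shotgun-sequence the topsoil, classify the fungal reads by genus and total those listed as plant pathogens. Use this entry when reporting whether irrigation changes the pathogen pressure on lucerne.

A genus is listed as a plant pathogen because it typically attacks some plant, and that plant may be a moss. One such fungus can create or hide an irrigation effect, whatever the sequencing method.

1. Score moss, liverwort and weed cover in every lysimeter, because pulling seedlings leaves other hosts behind.
2. Divide each genus's between-treatment difference in mean relative abundance by the difference in the pathogen total. This shows which genera carry the effect.
3. Verify the leading genera and read their host records. Absence from unsown lysimeters cannot establish the host, since lucerne also changes shade, moisture and neighbouring organisms.
4. Refit abundance and diversity without the dominant genus and without specialists on other plants, reporting both sets of effect sizes. Diversity matters because suppressing a dominant taxon raises evenness.
5. Propose a lucerne mechanism only if plausible lucerne pathogens respond. A dominant genus that attacks lucerne still counts.
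6. Sequence moss and lucerne tissues separately and compare the suspect's abundance with moss cover, because evidence for moss-driven effects is still thin.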